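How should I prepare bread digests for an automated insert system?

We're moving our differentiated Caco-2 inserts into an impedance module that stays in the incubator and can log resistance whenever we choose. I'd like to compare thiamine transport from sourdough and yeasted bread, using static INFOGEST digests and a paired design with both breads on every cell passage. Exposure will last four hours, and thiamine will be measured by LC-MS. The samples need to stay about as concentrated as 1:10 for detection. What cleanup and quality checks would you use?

Most people would reach for a 10 kDa spin filter, dilute 1:10 and take a good MTT result as permission to proceed. That preparation brings down Caco-2 transepithelial electrical resistance (TEER) within 2–4 hours, and MTT usually gives no warning. Thiamine could then arrive by leakage. Your module can reveal this, but neither automation nor pairing prevents it. Start with 3 kDa membranes, which are better at keeping the barrier intact.

Make a third digest with water in place of bread, and carry it through everything. Pellet the solids at 4,500 × g for 10 minutes at 4°C. Give the supernatant 60 minutes in the 3 kDa unit at 4,000 × g, also at 4°C. Measure thiamine going in and coming out, because recovery isn't guaranteed and you have little signal to spare. Finish with a 0.22 µm filter and a 1:10 dilution in serum-free DMEM with no phenol red.

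Fill some positions with medium-only inserts, washed exactly like the rest. Log a baseline before dosing, extract the two-hour and four-hour readings, and run MTT afterwards. If the medium-only traces plunge, sort out your washing and transfers before judging any digest.

At each time, divide a well's resistance by its baseline, then divide by the same fraction for the controls. You need at least 80% at both times, plus 80% of control viability. Don't judge by the end of the trace alone. Even after 3 kDa filtration, some foods, canned mackerel among them, can fail midway and look sound later.

Experience with this differs from lab to lab, so spend your first run on replicate wells of both breads and the water digest, each filtered at both cutoffs. Trouble with water points toward the digestion fluids, and trouble with bread alone points toward the bread. Stay with 10 kDa if it clears every threshold. Should both cutoffs fail, dilute more and recheck both the barrier and thiamine detection. If only 3 kDa clears them and enough thiamine comes through, use it for the whole paired study.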